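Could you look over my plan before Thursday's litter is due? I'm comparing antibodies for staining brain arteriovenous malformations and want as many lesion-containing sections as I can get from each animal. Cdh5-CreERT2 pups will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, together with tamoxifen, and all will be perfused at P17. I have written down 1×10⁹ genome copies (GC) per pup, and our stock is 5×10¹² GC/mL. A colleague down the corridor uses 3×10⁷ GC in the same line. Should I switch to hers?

Switching would give you only about two lesions per brain, and none in some, so most of your sections would be useless for comparing antibodies.

Her dose is the right one when mice must grow to adulthood with a few separate malformations. For that purpose 1×10⁹ GC is about thirtyfold too high, since it produces dozens of lesions and reduces survival. You are collecting at P17, twelve days after injection, and you want plentiful lesions. Keep 1×10⁹ GC and proceed as follows.

1. Dilute the stock 1:50 in PBS with 0.001% Pluronic F-68, for example 10 µL into 490 µL. This gives 1×10¹¹ GC/mL, so each 10 µL injection contains your intended dose.

2. At P5, anaesthetise the pups and inject retro-orbitally. Give 100 µg tamoxifen in corn oil subcutaneously during the same session, because the expected yield assumes that timing.

3. Give some Cre-positive littermates empty vector and tamoxifen. They will show how each antibody stains normal vessels.

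4. Check weight and behaviour daily, and euthanise any pup that reaches a humane endpoint. Look at the spinal cord and spleen for bleeding if an animal declines early.

5. Perfuse at P17 and section through the whole brain, as lesions appear in unpredictable places. Distribute neighbouring sections among the antibodies so that they are compared on the same lesions.

6. Reserve a few brains for latex infusion and clearing, to confirm that the lesions have feeding arteries and draining veins.

7. Use this first litter to check your lot. You should see dozens of lesions per brain, but that expectation rests on limited evidence and titres differ between facilities. Count them before committing more litters.

I would not raise the dose towards ordinary gene-delivery levels, as pups could die before collection. Bear in mind too that staining in a KRAS overexpression model may not match human tissue in every respect.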